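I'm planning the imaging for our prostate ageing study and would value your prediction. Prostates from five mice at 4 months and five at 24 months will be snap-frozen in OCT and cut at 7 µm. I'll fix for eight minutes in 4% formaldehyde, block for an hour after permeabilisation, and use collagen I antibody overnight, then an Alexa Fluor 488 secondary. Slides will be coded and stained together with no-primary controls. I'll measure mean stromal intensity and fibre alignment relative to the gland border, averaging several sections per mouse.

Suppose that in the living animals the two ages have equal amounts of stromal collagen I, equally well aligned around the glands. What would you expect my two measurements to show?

Let's follow the collagen from the animal to the image. We start with equal amounts of equally aligned, largely insoluble fibres. Snap-freezing holds them in place, and brief fixation, permeabilisation and washing remove little beyond a small soluble pool, so nearly all of what we want stays on the slide.

The blade could tear or drag fibres. To create an age difference, though, it would have to disturb one age consistently more, across several sections from each mouse. Older glands may be more dilated and fragile, but tears and folds are recognisable, and drag follows the cutting direction, whereas we measure alignment around curved gland borders. In intact stroma supported by OCT, we'd expect a little scatter in both groups rather than convincing age-related disorder.

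Next, the antibody has to reach its epitopes. Older collagen carries more cross-links and glycation, which could reduce binding. However, we have only 7 µm of lightly fixed tissue and an overnight incubation, so access should be good. A substantial intensity difference would require masking a substantial share of the epitopes, which is possible but not what we'd predict here.

Finally, we collect green light, some of which will come from lipofuscin and matrix autofluorescence, especially at 24 months. Abundant collagen I should stain well above that background, and our no-primary sections show its size at each age. We can subtract the age-matched background and keep bright granules out of the alignment analysis.

So we should expect similar background-corrected mean stromal intensity and similar fibre alignment at 4 and 24 months, within ordinary variation between mice. Comparing matched lobes and excluding visibly damaged areas, we have no strong reason to expect this procedure to manufacture an ageing effect.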